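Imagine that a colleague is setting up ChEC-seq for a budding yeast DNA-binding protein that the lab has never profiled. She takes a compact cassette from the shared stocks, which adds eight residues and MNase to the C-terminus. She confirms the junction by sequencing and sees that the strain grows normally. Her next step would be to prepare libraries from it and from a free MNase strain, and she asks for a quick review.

Use the 33-residue linker unless the compact fusion is first shown to cut. A correct junction and healthy growth do not demonstrate nuclease activity on chromatin. In yeast, shortening to eight residues makes essentially no difference to the patterns of some factors, yet bench experience shows that it can also leave a factor with no detectable cleavage. Her protein could fall in either group, and an empty map would be easy to misread as a lack of binding.

To keep her present strain in the running, she should build and sequence-verify its long-linker partner, retaining the triple FLAG tag. She should then permeabilise both fusions and the free MNase strain, collect DNA before and 2.5 minutes after calcium addition, and compare the samples on one gel.

A fusion qualifies by smearing more than free MNase. If both qualify, either will do, and if one qualifies, she should use it. If neither qualifies, she should examine expression, permeabilisation and longer digestion before trying the opposite terminus. Without the gel, she should make her libraries from a long-linker strain.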